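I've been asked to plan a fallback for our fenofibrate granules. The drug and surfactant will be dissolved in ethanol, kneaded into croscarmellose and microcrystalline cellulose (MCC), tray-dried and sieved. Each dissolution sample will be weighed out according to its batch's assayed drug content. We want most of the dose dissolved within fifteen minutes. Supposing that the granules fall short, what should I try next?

Drug lost on the bowl would be the usual suspect, but weighing by assay takes care of that. What catches my attention is that the filler is present while the solvent evaporates. A bulk ingredient that goes through drying can become part of the particle's structure, and so influence how readily water gets in and solute gets out. MCC is in that position here. If it holds release back, I could discard a good formula over its order of mixing.

For fenofibrate this is only a suspicion. Drying with MCC can put release ahead of a dry blend or behind it, and labs disagree. With ezetimibe, though, adding it last can double early release where extra surfactant achieves nothing.

So I'll load the solution onto about 2.5 parts croscarmellose per part of drug, dry for a day at 40 °C, sieve, and only then add MCC. I'll run that beside a dry blend and the original granules, keeping composition and sieve cut alike. Early dissolution will decide, since favourable solubility and crystallinity can accompany slow release.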